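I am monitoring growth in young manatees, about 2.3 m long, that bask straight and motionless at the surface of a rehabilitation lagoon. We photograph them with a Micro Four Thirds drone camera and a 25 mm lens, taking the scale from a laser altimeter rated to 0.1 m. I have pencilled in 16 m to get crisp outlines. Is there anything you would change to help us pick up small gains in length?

I would move up to about 45 m. Aircraft tilt and unreliable reflections from water can push your real height error to 0.3–0.4 m. At 16 m, that alone scatters lengths by around 5 cm, however crisp the outline. At 40–50 m, expect overall precision to improve two- to threefold, with similar average accuracy. These figures are borrowed from limited dolphin work, so first make separate hovers over a manatee-sized float of known length at low, middle and high positions. Compare the spreads, and check that snouts and tail edges remain clear at your chosen height.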